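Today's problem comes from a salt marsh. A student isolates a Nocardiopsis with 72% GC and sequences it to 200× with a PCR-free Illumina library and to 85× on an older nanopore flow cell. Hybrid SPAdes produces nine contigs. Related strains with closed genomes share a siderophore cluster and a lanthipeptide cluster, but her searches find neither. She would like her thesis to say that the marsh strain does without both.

What has she actually searched? Her assembler built a graph from short reads and used the long ones mostly to untangle it. Wherever extreme GC starved that graph of reads, sequence may have dropped out. High average depth, a PCR-free library and a small contig count do not rule this out. Above 70% GC, more than a tenth of a genome can vanish, whereas hybrids from about 30% to 68% can be close to complete. The evidence is limited and labs get different results, so you must check each strain. Here is how.

First, and most important, give the long reads alone to an assembler such as Canu. Rerun it on subsamples and see whether length and contiguity flatten out. About 30× may do at moderate GC, but she could need 70×.

Second, polish with the short reads, using Pilon. Leftover indels hide real clusters and suggest false ones. With R10.4 reads at about 40× or more she would gain little, but hers are older. Wherever short reads fail to map uniquely, errors remain, so distrust frameshifts there.

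Third, align the new assembly to the hybrid, setting aside contaminants and duplicated contig ends. Subtract the hybrid length from the long-read length, and divide by the hybrid length. That is the size excess. If the extra regions have ordinary nanopore depth and scarcely any Illumina depth, suspect library bias.

Fourth, annotate both, because either can miss a call. Match clusters by their DNA, since frameshifts obscure protein similarity, and flag split clusters and those at contig ends before counting.

Fifth, map the raw long reads to a relative carrying both clusters. Coverage from end to end indicates presence. No cluster-specific coverage supports absence, especially if reads run directly from one flank into the other.

Finally, she may write "absent" only if those reads and the long-read assembly agree. Otherwise her thesis should say "not detected in this assembly" and name the method.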